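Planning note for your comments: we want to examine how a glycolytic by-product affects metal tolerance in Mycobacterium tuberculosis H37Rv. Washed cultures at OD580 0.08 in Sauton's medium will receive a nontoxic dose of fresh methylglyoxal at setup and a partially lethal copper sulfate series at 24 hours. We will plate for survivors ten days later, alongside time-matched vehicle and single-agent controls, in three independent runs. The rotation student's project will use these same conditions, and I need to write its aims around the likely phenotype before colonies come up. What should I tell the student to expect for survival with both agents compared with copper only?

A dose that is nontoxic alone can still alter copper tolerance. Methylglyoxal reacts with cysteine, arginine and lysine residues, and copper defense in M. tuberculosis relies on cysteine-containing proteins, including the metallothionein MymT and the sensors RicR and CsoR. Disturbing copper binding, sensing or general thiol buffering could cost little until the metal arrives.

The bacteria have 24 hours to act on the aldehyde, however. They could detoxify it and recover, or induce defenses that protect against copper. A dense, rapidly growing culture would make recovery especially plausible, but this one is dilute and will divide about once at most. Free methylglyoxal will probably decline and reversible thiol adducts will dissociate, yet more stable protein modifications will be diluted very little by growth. Induced defenses would persist for the same reason, so slow growth does not say which effect wins.

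The direction has to come from what has been found experimentally. Methylglyoxal sensitizes M. tuberculosis when added with copper, but appears to protect when given first. Para-hydroxybenzaldehyde behaves the other way around, so a schedule cannot be borrowed from another aldehyde.

The student should therefore expect higher survival with both agents than with copper only, although the evidence for protection is thin and its size and cause are unknown. Using this schedule alone, they could wrongly conclude that methylglyoxal cannot sensitize.

Write the aims around whether timing reverses the effect. Keep the 24 hour pretreatment, and add an arm that waits in Sauton's for that day and then receives freshly diluted methylglyoxal together with the copper series. Give each schedule its own time-matched controls, and plate from undiluted through about a millionfold dilution so that either outcome is countable.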